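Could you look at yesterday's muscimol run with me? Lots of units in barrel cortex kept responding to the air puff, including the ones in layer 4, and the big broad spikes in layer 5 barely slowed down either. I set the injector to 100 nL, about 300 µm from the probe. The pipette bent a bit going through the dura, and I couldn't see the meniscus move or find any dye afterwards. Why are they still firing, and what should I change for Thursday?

The muscimol almost certainly never went in. No meniscus movement and no dye point to a tip that clogged or broke on the dura. Surviving thalamic axons wouldn't explain those broad layer 5 spikes.

For Thursday, nick the dura and use a fresh pipette beveled to about 20 to 30 µm. Clear any air bubbles, and eject a test droplet before entry and after withdrawal. Mark the meniscus, inject 100 nL over three to five minutes, and leave the pipette in place for another five. If the meniscus doesn't move, replace the pipette rather than forcing it.

Keep the dose and distance the same, and expect nearby firing to collapse within about 20 minutes. If it doesn't despite visible dye, make fresh muscimol and check the injection depth.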